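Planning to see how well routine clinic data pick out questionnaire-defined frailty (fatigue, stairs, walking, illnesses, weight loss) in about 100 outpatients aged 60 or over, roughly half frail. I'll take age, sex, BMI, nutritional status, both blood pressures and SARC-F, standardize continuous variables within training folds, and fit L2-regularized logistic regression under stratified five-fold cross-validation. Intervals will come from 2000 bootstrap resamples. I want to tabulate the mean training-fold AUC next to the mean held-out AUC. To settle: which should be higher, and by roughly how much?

The training-fold AUC should be higher, by roughly 0.03 to 0.06. Each model is scored on the same 80 or so patients it was fitted to, so it gets credit for fitting some noise. With seven predictors, about 40 frail patients per training set and L2 shrinkage, that optimism should be modest, although held-out folds of 20 will make the gap noisy.

Could assuming additive, linear log-odds distort this? SARC-F overlaps with the stairs and walking items, so it should carry a strong, monotonic signal that logistic regression captures well. Any missed curvature, say in BMI, would affect both columns similarly. Tabulate both, and quote the held-out AUC as the performance estimate.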